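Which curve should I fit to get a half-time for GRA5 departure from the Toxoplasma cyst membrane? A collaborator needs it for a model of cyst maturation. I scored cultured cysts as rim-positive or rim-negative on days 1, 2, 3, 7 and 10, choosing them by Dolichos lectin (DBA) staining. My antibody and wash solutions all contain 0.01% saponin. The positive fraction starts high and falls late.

**Top answer:** Hold off on fitting, because there may be no departure to time. As cysts mature, continuous saponin removes their peripheral GRA5 more easily. By day 10 it can erase roughly half the rims, enough to produce a convincing decay curve.

Rebuild the series using fixed coverslips exposed to 0.01% saponin for only 10 minutes. Rinse, then leave detergent out of everything, including the washes.

Change your denominator too. After this pulse, DBA will not outline cysts on days 1 to 3. Locate them in transmitted light and check a bradyzoite marker. To see those walls, run sister coverslips at all ages with detergent from a 30-minute block onward. Use 0.01% saponin, which reveals days 2 and 3, and separately 0.2% Triton X-100, which reveals day 1 but extracts GRA5.

Calculate f = rim-positive cysts / cysts imaged for each day and treatment, and never join different treatments into one curve. Fit a half-time only if f falls in the pulsed series. If that stays flat, tell your collaborator the decline was probably extraction. The effect's size is poorly established across strains, so compare treatments at your first and last days before repeating everything.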